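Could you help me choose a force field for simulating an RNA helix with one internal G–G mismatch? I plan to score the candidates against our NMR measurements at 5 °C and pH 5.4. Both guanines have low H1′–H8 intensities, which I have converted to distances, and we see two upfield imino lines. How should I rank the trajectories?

Remove those two distances before ranking, because they could reward an incorrect anti–anti structure. Your observations fit Hoogsteen partners swapping syn and anti roles, which broadens the syn NOE. One imino would be bonded and the other exposed.

Establish the benchmark by replacing one partner with N1-methylguanosine to stop the swap. Measure its C8 shift, expecting syn roughly 4 ppm downfield of helical anti values. Since precedent is limited, check that only the exposed imino vanishes and the others barely move. If so, simulate both unmodified orientations and score against that geometry.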